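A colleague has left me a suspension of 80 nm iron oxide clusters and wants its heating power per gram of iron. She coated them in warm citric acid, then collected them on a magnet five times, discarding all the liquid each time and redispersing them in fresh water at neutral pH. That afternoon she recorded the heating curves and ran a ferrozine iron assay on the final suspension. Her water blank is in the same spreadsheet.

Those five magnetic washes came before both measurements. Warm citric acid can release iron complexes and minute fragments that inflate an iron assay while adding almost no heat, and had she kept the treatment liquid, I would need magnetometry to establish the particle mass. But those species stay in the liquid when a magnet collects the clusters, so she poured them away.

Her ferrozine value therefore represents the clusters. I will multiply heat capacity by the warming rate, corrected for the blank and heat loss, and divide by the assayed iron in the vial.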